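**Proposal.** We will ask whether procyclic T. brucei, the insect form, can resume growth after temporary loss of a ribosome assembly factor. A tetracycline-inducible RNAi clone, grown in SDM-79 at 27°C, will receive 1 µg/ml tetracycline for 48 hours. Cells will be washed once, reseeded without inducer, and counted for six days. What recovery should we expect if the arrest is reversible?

**Review.** The design borrows a concentration chosen for sustained activation and uses it for a temporary one. Overshooting costs little while a system is meant to stay on. Once it must turn off, even a small retained share of the dose may be enough to keep it running.

Here, retained tetracycline could continue to deplete the assembly factor. A reversible arrest might therefore produce a long lag or a flat curve, and be reported as lasting damage. For procyclic cells this is a suspicion, and I cannot predict its size. Following target mRNA after the wash would show whether knockdown persists.

The available guidance comes from one bloodstream-form VSG RNAi line, pulsed for 12 hours. There, the routine dose is some 500 times the requirement, and the preferred inducer is doxycycline at 300 pg/ml, which arrests completely yet clears sufficiently for regrowth. Tetracycline needs around 2 ng/ml and is described as more erratic, though without figures.

I recommend finding the minimum doxycycline dose for this clone, since those numbers may not transfer. In tetracycline-free serum, compare 0, 0.03, 0.1, 0.3, 1 and 3 ng/ml with routine induction, extending the range if necessary. Perform the washout at the lowest concentration that gives full arrest in all repeats.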